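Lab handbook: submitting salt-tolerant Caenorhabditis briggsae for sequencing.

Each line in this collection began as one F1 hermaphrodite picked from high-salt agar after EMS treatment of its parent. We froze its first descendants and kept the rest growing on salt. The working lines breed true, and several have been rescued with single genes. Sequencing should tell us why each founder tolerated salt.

1. Submit the first freeze and the parental strain, even for rescued lines. Two recessive loss-of-function mutations can jointly protect a heterozygous founder. Further selection may fix one that works alone when homozygous, while its partner in an essential gene disappears.

2. Request heterozygous calls too, including low-fraction variants absent from working plates. A homozygous filter would discard that partner.

3. Recreate the leading allele, because nobody knows how common such founders are. If its heterozygotes fail on the original salt concentration, test candidate double heterozygotes against each single heterozygote.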